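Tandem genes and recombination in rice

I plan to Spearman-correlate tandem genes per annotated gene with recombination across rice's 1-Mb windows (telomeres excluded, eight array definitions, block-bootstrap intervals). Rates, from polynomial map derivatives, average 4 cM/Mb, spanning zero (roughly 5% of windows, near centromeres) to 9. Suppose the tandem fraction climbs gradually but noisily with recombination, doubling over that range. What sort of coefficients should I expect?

Let's follow the genes first. We have roughly 350 windows of about 100 annotated genes each. Unassembled copies drop out, and transposons annotated as genes dilute the fraction near centromeres, so we want those filtered. Array definitions then move borderline copies in or out, and dividing by gene number removes the simple gene-density effect.

On the map side, crossovers become genetic distances, then polynomial slopes. We lose hotspots but keep the broad gradient, which suits 1-Mb windows. Ranking finally discards magnitudes.

Could the zero-rate windows create the correlation? They become about 18 tied ranks. Even if they also had the lowest tandem fractions, they alone would give only about 3 × 0.05 × 0.95, or 0.14. With a gradual climb they overlap the other windows and contribute much less.

Now suppose the fraction rises from 10% to 20%. A recombination standard deviation near 2 cM/Mb gives about 2.5 percentage points of signal, against roughly 5 to 8 points of noise, because tandem genes arrive in clumps.

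So we should expect positive coefficients of roughly 0.3 to 0.45, similar across the eight overlapping definitions, with bootstrap intervals of around ±0.1 to 0.15 that exclude zero. Dropping the zero-rate windows should weaken them only slightly.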